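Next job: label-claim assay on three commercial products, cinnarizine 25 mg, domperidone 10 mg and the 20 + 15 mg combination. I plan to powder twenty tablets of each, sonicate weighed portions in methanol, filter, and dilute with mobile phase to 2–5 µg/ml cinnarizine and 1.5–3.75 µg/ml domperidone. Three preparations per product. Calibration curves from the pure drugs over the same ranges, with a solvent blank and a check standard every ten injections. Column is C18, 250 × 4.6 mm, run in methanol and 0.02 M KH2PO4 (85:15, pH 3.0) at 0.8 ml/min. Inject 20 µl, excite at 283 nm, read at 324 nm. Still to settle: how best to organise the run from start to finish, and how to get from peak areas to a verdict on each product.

The column separates the drugs, and at these low concentrations each fluorescence peak area should be proportional to concentration. Each drug needs its own calibration because their responses differ. The combination's 4:3 ratio matches the two ranges, so one dilution serves both.

Record the mean tablet weights, and aim for 4 µg/ml cinnarizine and 3 µg/ml domperidone. Equilibrate the column, inject a blank, then make five or six mixed-standard injections, looking for resolution above 2 and area RSD within 2%. Run at least five calibration levels, then the nine preparations in duplicate and in random order. Keep the scheduled blanks and checks, finish with a check standard, and require agreement within about 2%.

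Concentration is (area − intercept)/slope. Multiply by extract volume and dilution factor, convert to milligrams, then multiply by mean tablet weight/portion weight. Express this as a percentage of label claim, reporting the mean and RSD of the three preparations. A product passes if its mean meets the applicable specification, commonly 95–105% or 90–110%. The combination must pass for both drugs.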